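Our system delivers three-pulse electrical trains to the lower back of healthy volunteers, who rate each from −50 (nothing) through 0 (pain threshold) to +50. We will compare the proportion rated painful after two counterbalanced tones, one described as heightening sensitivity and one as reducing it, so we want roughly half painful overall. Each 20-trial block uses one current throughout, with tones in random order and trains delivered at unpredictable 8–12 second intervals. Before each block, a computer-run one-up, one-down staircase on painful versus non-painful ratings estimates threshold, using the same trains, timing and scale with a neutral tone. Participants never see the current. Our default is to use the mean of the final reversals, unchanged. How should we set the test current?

The first consideration is whether the staircase targets the right quantity. A one-up, one-down rule with equal steps converges on the current judged painful half the time, and here that judgement is the one used in the outcome. An offset would be warranted only if something predictably moved that point between calibration and testing.

A change of stimulus could do so, since trains summate and predictable shocks can feel different from unpredictable ones. However, calibration uses the same trains, intervals and scale, and even includes a tone. The computer runs it and the current is hidden, so there is little opportunity for experimenter cueing or anchoring on a number.

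Habituation or sensitization is a more plausible risk. Yet twenty trials at about ten seconds each take just over three minutes, the staircase has already exposed the site to similar stimulation, and threshold is re-estimated before every block. Drift therefore cannot accumulate uncorrected across the session. Some may remain within a block, but random tone order spreads it over both conditions, and its direction is not known well enough to justify a correction.

Holding the current constant might seem to invite identical ratings. Near threshold, though, sensation fluctuates from trial to trial, and participants are not shown that the current is fixed. Staircase error will leave some blocks mostly painful and others mostly not, but a uniform offset would not reduce that scatter.

That leaves the tones themselves. The heightening suggestion may be stronger than the reducing one, moving the overall proportion away from half. Suppose, for illustration, that they gave 75% and 40% painful. The average would be about 58%, with both conditions well clear of floor and ceiling. As the suggestions push in opposite directions, the neutral threshold is the natural centre, and the aim is only roughly half. Adjusting the current separately for each tone would confound the comparison, which the single current per block avoids.

None of these concerns supports shifting the estimate in either direction. I would keep the default, setting each block's current to the mean of the final reversals from its preceding staircase, unchanged, and expect approximately half the trials to be rated painful.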